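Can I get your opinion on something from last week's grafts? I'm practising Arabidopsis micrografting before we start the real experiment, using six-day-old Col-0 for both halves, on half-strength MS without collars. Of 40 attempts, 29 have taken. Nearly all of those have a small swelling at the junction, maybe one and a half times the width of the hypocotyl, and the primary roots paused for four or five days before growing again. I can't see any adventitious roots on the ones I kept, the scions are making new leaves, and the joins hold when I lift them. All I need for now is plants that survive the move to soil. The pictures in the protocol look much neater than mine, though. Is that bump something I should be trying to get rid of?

No, that bump is normal. It's the callus that knits the two halves together, and a root pause of four or five days fits the time the phloem takes to reconnect. With firm joins, new leaves and 29 of 40 taking without collars, you're doing well, and protocol pictures tend to show the neatest examples.

Move them to moist soil once the roots are growing steadily, keeping the junction just above the surface so the scion doesn't root. Cover them for about a week, then vent gradually. Check for adventitious roots again a week or two later, a habit worth having for the real experiment, where they would bypass the rootstock.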